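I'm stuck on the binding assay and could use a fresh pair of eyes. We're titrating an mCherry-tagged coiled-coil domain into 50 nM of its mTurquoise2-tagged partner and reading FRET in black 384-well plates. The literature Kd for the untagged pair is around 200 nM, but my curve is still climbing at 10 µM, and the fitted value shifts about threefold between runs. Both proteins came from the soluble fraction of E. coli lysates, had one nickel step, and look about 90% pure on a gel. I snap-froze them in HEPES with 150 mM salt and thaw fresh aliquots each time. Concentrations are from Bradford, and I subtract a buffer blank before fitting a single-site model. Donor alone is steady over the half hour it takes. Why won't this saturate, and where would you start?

My best bet is that you're measuring direct excitation of mCherry on top of the FRET. At 10 µM it's in 200-fold excess over the donor, so even weak excitation gives a large signal that rises linearly and that a buffer blank won't remove. Fitting that with a single-site model gives an unstable Kd.

Start with one plate containing the same twofold dilution series, from 10 µM down to about 5 nM, with and without donor, plus donor-only wells. After buffer correction, subtract the matching acceptor-only signal and the donor bleed-through. If acceptor alone reproduces the climb and the corrected curve plateaus, you have your answer. Read donor quenching too (excite near 434 nm, read near 474 nm), since it avoids direct acceptor excitation. Fit with the quadratic binding equation, as 50 nM isn't negligible against 200 nM.

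If it still climbs, suspect nonspecific association or optical attenuation at the top concentrations. Titrate free mCherry into the donor to measure that background, and add 0.01 to 0.05% Tween-20, which also limits losses to plastic. Excess untagged partner should compete away real binding.

The next suspect is that much of your titrant can't bind. Coiled coils often self-associate, and soluble, 90% pure protein can still be aggregated or clipped. If you sonicated, that may have dispersed brightly fluorescent aggregates into the soluble fraction, though it doesn't happen in every prep. To check, spin a thawed aliquot at 20,000 g for ten minutes and run it on gel filtration even if nothing pellets. If there's material in the void, repeat with the main peak, used fresh, remembering that coiled coils elute early for their mass. Check concentration by A280 and by absorbance at 587 nm (extinction coefficient about 72,000 per molar per cm), because Bradford counts contaminants and immature mCherry gives no FRET.

If clean protein still binds weakly, the tags may be interfering, or your buffer may differ from the published one. Move the tag or lengthen the linker, or measure the untagged pair by ITC.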